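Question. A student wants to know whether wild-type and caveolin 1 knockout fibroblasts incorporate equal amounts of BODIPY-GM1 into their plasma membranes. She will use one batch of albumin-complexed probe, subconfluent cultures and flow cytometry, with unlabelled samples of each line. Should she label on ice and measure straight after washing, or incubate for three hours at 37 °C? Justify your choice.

Model answer. Unequal autofluorescence is no obstacle, because the unlabelled samples allow it to be subtracted.

The cold protocol does resemble a known mistake, that of judging a component dispensable while it has no work to do. That mistake requires the measured process to depend on the missing workload. Sorting can be such a process: knockouts may look normal after brief uptake but accumulate lysosomal lipid after hours of excess. Not every laboratory agrees, so a sorting study would need to test this in its own cells.

This student, however, is measuring incorporation at the surface, for which cold binding is the proper method. Ice halts endocytosis, whereas three warm hours would mix incorporation with uptake and retention. She should label on ice, wash cold, keep the cells chilled and compare background-subtracted fluorescence, expecting similar values.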